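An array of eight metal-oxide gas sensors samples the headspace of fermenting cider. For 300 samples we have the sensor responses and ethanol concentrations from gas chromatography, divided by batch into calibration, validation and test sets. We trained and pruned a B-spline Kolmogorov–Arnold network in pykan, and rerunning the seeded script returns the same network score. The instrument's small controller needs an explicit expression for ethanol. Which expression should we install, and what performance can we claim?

Let y be measured ethanol, n the network's prediction and e the expression's. Then

e − y = (n − y) + (e − n).

A repeatable network score concerns only the first term. The second arises when conversion picks an elementary function for each edge and fits its constants, which appears to magnify rounding differences. It can be tiny in one run and ruinous in an identical one. The procedure follows from this.

1. Reduce the second term. Conversion reads the latest cached activations, possibly one mini-batch, so pass the entire calibration set through immediately beforehand. Afterwards, refit all constants together for about 200 steps with the sparsity penalty off. Failures remain possible.

2. Isolate its variation, which matters most. Run about ten seeds. Since changing seed alters both terms, also repeat at least three seeds about six times, within one process and in new ones. Include the worst and the one you would install, because one seed's stability says little about another's. Confirm that the network repeats, and save each expression immediately, since it may never reappear.

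3. Measure its size. Squaring, summing and normalising gives fidelity, F = 1 − Σ(e − n)²/Σ(n − mean(n))². On validation data, record F, term count and the accuracy of both network and printed expression. Low F means a bad copy.

4. Reject F below roughly 0.5 as a failure. Little evidence supports that exact cutoff, and high F can still accompany lost accuracy, so compare against y and measure your own failure rate.

5. Choose, then open the test set. Report coefficients, seed and test score, with median, range and failure count separately within and between seeds.

Alternatively, remove conversion by training with Chebyshev, power or Gaussian radial edges, chosen by cross-validation. Seed before initialising weights, scale inputs to [−1, 1] using training ranges, and clip and flag values outside. The network is then itself the expression, though possibly a longer one.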